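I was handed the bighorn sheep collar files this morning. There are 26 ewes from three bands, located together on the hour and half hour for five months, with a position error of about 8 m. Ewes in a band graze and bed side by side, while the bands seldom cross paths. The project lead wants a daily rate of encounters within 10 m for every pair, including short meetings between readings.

I'll fit each ewe a continuous-time movement model and predict every minute, which should uncover rare meetings between bands. But separately smoothed tracks drift metres off their fixes, and nothing holds band-mates together. That drift persists, so even accepting any close minute per half hour can lose more contacts than it adds.

For each pair, I'll therefore compare daily contact half-hours with daily raw contacts, tallying rises and falls within and between bands. Where band-mates decline, I'll inspect predicted separations at their observed contacts and report both rates.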